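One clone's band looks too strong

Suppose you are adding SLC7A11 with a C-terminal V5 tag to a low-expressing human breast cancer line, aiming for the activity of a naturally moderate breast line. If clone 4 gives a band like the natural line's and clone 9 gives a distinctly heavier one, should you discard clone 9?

Tagged SLC7A11 in a low-expressing human cancer line can deliver less cystine uptake for a given band intensity than the native protein does in a moderate line. The rough agreement between bands and uptake among unmodified lines is therefore an unsafe guide here, and clone 9 may be the one you want.

Measure [14C]cystine uptake per microgram of protein in both clones, the parent and the natural line, using unstressed cells and erastin specificity controls. Compare each with the parent. If clone 9's increase matches the natural line's, use clone 9.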